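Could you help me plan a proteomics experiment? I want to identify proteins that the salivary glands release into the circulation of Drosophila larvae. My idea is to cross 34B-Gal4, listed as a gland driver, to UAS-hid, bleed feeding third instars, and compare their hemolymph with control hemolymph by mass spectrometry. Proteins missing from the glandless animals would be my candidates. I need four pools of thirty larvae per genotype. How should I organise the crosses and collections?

Change the driver first, or you will have nothing to bleed. With UAS-hid, 34B-Gal4 gives no surviving larvae, and neither do AB1-, C147- or T155-Gal4. These lines likely express hid in vital organs besides the glands.

1. Obtain the third-chromosome, GawB-derived hsp70-Gal4 line. Without heat shock, it drives expression in the glands during all three instars, with none detectable elsewhere. Combined with hid, it gives larvae that lack detectable glands and can reach pupariation. Get that exact insertion, as another may behave differently.

2. Cross it to a stock carrying UAS-hid and UAS-GFP.nls, and separately to UAS-GFP.nls alone. Give any other driver you are considering the same pair of crosses.

3. Transfer about 50 hatchlings per cross to fresh, moist yeast paste, a diet that supports them even if they might manage on another. Keep them at 25°C and apply no heat shock. Staying below 30°C is a cautious way to avoid body-wide induction.

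4. Inspect a few reporter-only siblings at each instar for green nuclei outside the glands. Hid can kill those cells and conceal the problem. This check matters for your protein list, because losing a second tissue would remove its secretions too.

5. Inspect the hid larvae at each instar, and dissect some to confirm that the glands are gone before your collection stage. Count puparia to confirm survival with your own hid stock, and use the yield to size the main crosses.

6. Rear glandless larvae and reporter-only controls under identical conditions, match them by developmental stage, and rinse off the yeast. Bleed them into chilled tubes, spin out the cells and freeze each pool. Treat depleted proteins as candidates, since gland loss could also alter secretion by other organs.

Once the pilot shows confined expression, absent glands and enough survivors, collect your four pools from the unheated hsp70-Gal4 cross.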